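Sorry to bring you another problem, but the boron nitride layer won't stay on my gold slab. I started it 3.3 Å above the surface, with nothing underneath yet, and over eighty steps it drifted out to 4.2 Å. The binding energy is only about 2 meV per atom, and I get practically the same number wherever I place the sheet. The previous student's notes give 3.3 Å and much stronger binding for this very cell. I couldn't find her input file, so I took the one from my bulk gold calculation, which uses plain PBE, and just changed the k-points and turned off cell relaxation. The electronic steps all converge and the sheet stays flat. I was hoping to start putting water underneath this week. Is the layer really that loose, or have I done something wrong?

Your input is almost certainly missing dispersion. Plain PBE lacks the van der Waals attraction that holds boron nitride on gold, so 4.2 Å and almost no binding are what you'd expect.

- Turn on D3 with Becke-Johnson damping (IVDW = 12 in VASP) and restart from 3.3 Å. Expect it to settle near there, bound by tens of meV per atom. Little variation with lateral position is normal.
- Recompute the isolated slab and sheet with the same settings before taking the binding energy.
- If you still differ from her notes, try optB88-vdW, or look for an old output file recording her method.

Keep one method throughout the water calculations, and check its gold lattice constant first. You should still be able to start this week.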